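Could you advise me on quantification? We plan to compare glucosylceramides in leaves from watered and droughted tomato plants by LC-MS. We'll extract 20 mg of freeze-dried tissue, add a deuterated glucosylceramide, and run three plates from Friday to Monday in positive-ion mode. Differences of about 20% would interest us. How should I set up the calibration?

What catches my eye is that one reference must track your analyte for a whole weekend. Whenever the two respond differently, their quotient can invent an effect or erase one. Cell biologists meet this when an added transfer RNA raises both their target protein and its supposed control, cancelling a real response.

For you, a 20% change in calibration slope could mimic or mask the drought effect if one group ran late.

Sphingolipid area ratios can wander over days, even against an exact deuterated match. The reason is unknown, and in leaf extracts I can only suspect it. Randomise the plants, include a full curve and about six pooled quality controls per plate, and read each sample from the curve injected nearest to it. Then plot slopes and controls over time, and merge the curves only if both prove stable.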